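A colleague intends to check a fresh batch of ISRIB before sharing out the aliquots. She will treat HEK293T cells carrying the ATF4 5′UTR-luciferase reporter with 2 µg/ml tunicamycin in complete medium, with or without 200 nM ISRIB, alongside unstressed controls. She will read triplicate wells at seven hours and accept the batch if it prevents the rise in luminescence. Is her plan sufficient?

Her plan is sufficient. The occasion for doubting a flat ATF4 reporter is cysteine/methionine starvation, where ISRIB wipes out a weak luciferase induction while part of the induced endogenous protein stays. A claim of complete suppression in that setting needs a Western blot from the relevant cells and time.

Her cells, however, will be in complete medium, and the stress comes from tunicamycin. In HEK293T cells under this ER stress, 200 nM ISRIB blocks endogenous ATF4 as well as the reporter. Loss of the luminescence response therefore means what she takes it to mean, and a Western would add work without changing her decision about the batch.

Ordinary plate practice is all she needs. She should match the solvent across wells, seed evenly and make sure that tunicamycin alone gives a clear increase over the unstressed controls. If the new ISRIB prevents that increase, she should record the batch as active and distribute the aliquots.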